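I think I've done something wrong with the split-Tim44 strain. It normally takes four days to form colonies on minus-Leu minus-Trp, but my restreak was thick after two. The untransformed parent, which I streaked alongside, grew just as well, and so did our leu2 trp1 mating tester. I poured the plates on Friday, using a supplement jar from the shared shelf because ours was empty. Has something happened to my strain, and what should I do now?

Your stock is almost certainly fine, and the problem is Friday's plates. The parent and the leu2 trp1 tester cannot grow without leucine and tryptophan, so the plates must contain both. Your strain probably grew faster because it was no longer under selection.

There are three likely explanations, in this order:

- The shared jar held complete supplement or a different dropout, such as minus-Ura. Read the full label and ingredient list.
- The jar was mislabelled or refilled with the wrong mix. If the label looks right, set it aside and use a fresh one.
- Another ingredient supplied the amino acids, such as peptone or YPD powder picked up by mistake. Check the other containers you used, including that the nitrogen base says "without amino acids".

Pull the whole batch and warn anyone else using the plates or jar. Then pour new plates with, per litre, 6.7 g yeast nitrogen base without amino acids (with ammonium sulfate), 20 g agar, 20 g glucose sterilised separately, and trusted minus-Leu minus-Trp mix at the amount on its label. Borrowing a few proven plates would let you start today.

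Restreak from your glycerol stock or the last properly selective plate. Without selection, faster-growing cells making full-length Tim44 can appear even overnight, probably by recombination if the fragments overlap. Needing Tim44 to survive does not prevent this, so select for both markers in every plate and culture you propagate from.

Include the parent and tester again, and incubate at 30 °C. You should see your usual colonies in about four days and no growth from either control. Streak lightly, since a heavy inoculum can give a misleading haze. If the controls still grow, remake the medium with all fresh ingredients.

If the restreak is your only copy, streak it for single colonies on good plates and confirm both constructs by PCR in a few that take the usual four days. Recombinants could keep both markers, so check by Western blot that full-length Tim44 is absent before freezing a stock. Repeat any experiment that relied on selection by Friday's batch, and test one plate from each future batch with the tester.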